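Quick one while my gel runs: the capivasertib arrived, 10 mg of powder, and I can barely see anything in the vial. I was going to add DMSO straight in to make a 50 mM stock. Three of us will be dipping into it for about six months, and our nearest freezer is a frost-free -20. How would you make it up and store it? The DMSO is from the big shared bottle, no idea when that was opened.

Adding DMSO straight to the vial is right, but use a fresh bottle of anhydrous, cell culture grade DMSO, since the shared one will have absorbed water, which lowers solubility. Ten milligrams can look like almost nothing, so trust the label and spin the vial before opening.

For the free base (428.9 g/mol), add 466 µl to get 50 mM, checking the molecular weight on your vial first. Vortex, rinse the walls and cap with the solution, and warm briefly to 37 °C or sonicate if it isn't completely clear.

Split it into 10 to 20 µl aliquots in screw-cap tubes, with a box for each of you. Keep them at -80 °C, where six months is fine, because frost-free freezers warm up on every defrost cycle. A manual-defrost -20 is next best. If the frost-free is all you have, use an insulated cooler block at the back, ideally holding only a few weeks' supply.

Let each tube reach room temperature before opening, check for crystals, and limit it to two or three thaws. Dilute into warm medium on the day, keeping DMSO at or below 0.1% and matched in your controls. A 10 µM dose is only 2 µl in 10 ml, so make some 10 mM aliquots too if you work in small volumes.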